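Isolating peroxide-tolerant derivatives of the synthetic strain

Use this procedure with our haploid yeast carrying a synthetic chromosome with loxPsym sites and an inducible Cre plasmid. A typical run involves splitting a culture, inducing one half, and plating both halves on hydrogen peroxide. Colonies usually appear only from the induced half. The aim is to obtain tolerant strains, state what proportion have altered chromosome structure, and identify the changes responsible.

1. Label every untested colony a candidate. A blank control establishes dependence on induction, but does not measure unrearranged survivors in the induced half. Recombination harms many cells, favoring those with mutated Cre and, if expression is daughter-specific, mother cells. Why these tolerate stress only after induction is unknown. With stress selection alone, be prepared for over half to be unrearranged. That expectation has narrow support and does not apply after reporter selection.

2. Build in a heritable reporter, so that cells untouched by Cre can be excluded. In a ura3 leu2 background, place URA3 and LEU2 convergently, without start codons, between oppositely oriented wild-type loxP sites, downstream of a single promoter and start codon. Inversion converts Ura+ to Leu+. These sites do not recombine with loxPsym.

3. Follow switching and viability over time, and choose an induction length that balances them. As loose guides, expect 1% switching uninduced, 15% at four hours and 30% at a day. These values apply to nonsynthetic yeast, so check your own.

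4. Select for the reporter and tolerance simultaneously. This step does the most to improve the collection. Use leucine-free plates with just enough peroxide to prevent parental colonies. Expect few survivors and strong enrichment, although the evidence is too limited to promise that all are rearranged.

5. Genotype random isolates, because Leu+ records only Cre activity. Use primers flanking loxPsym sites, since inversions may predominate. Sequence some PCR-negative isolates and examine split reads and coverage for missed events. This also works on older colonies obtained without the reporter.

6. Calculate the rearranged fraction as p + (1 − p)q. Here p is the fraction positive by PCR, and q is the fraction of sequenced negatives that prove rearranged. State counts and uncertainty, since q often rests on few genomes.

7. Establish cause separately. Backcross to wild type and follow synthetic regions with PCR tags to find those segregating with tolerance. Seek junctions common to independent isolates, and recreate the change in the parent. Measure expression near junctions, because inversion can suppress an intact gene by detaching its 3′ untranslated region.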